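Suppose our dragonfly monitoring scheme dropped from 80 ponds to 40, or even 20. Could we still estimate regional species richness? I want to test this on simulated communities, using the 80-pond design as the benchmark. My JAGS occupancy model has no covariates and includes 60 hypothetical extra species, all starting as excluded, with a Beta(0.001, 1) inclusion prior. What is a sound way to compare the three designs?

A species enters your data when it occupies a sampled pond and is detected there, so adding ponds pushes the list towards completeness. In your setup, complete or nearly complete lists yield the largest richness R-hats. Your benchmark could thus appear worse than the reduced designs, and more iterations are no dependable cure.

For fits whose richness R-hat stays beyond 1.1, examine the chains singly and assess the community occupancy and detection parameters in their own right. Launch another chain with all 60 extras included and the original burn-in, then cross-tabulate chain against richness.

Retain the estimate, noting R-hat, where those parameters have converged and all chains return promptly to around the observed count. Where chains camp on different values or their starts determine the answer, count the fit as stuck and do not trust its interval. Publish that count for each design.

A tidy R-hat at 20 ponds does not establish accuracy. Once more than about 15–20% of species go unseen, estimates are wide and frequently too high. Choose the smallest network that usually misses less than that and whose retained estimates track the simulated truth.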